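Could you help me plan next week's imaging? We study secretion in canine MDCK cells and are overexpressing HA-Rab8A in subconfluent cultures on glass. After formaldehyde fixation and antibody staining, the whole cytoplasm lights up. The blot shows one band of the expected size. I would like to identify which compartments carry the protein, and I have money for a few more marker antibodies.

Release the cytosol with cold digitonin before you fix. Formaldehyde locks soluble Rab in place, and extra markers cannot help you see through it. The same haze conceals overexpressed Rab12 at the Golgi, whichever terminus bears the tag.

A day after transfection, gently wash live cells twice in chilled 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Give them 5 minutes on ice in this buffer plus 40 µg/mL digitonin. Rinse in plain buffer, soak for 5 minutes at fivefold strength, and rinse at normal strength. Then fix and stain with your existing markers.

Experience varies among labs, so pilot this on your MDCK cells beside unextracted and untransfected coverslips. Adjust the digitonin until soluble GFP escapes the cytoplasm while organelles keep their shape. Should HA disappear too, do the soak at normal strength.

Buy further antibodies once you see a pattern. You will be viewing only the Rab8A that withstands extraction, so an unlabeled compartment could still carry it in life.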